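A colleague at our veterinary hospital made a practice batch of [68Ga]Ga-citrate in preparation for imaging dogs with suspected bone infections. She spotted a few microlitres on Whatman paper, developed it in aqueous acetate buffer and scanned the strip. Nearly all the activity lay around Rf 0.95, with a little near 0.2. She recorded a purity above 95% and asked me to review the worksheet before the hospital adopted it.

Her arithmetic is sound, but the strip cannot yet support a pass. On cellulose in this buffer, free gallium can form two peaks, near Rf 0.2 and 0.95. The second lies beneath the product, so a poor batch can give a convincing scan, and redrawing the regions will not help. Experience varies between laboratories, and she should check her paper by running generator eluate alone.

I recommended changing to iTLC-SG, developed in 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. She should first confirm, on separate strips, that eluate gives only a peak near Rf 0.1 and that product runs near 0.9. She can then divide batch scans around 0.5 and report 100 × product counts / total counts, corrected for background and decay.

The worksheet also needs a second iTLC-SG strip in acid-citrate-dextrose solution A. Both soluble forms move to the front, leaving colloid as the percentage at the origin. The acetate result should already count that colloid as impurity, so she should not deduct it again.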